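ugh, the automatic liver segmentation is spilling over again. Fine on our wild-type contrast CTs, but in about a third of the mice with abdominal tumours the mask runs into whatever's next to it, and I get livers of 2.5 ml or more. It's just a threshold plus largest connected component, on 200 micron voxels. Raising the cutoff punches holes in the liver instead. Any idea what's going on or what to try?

Most likely the tumours are pressing organs together and displacing the fat between them. At 200 microns, blurring bridges the remaining gaps, and the largest component takes in everything touching the liver. Tumour-bearing livers may also enhance less, which would explain the holes. Expect roughly 1 to 1.5 ml for a normal adult liver.

Measure the liver and the spill in a few failures. If the spill is equally bright, it's probably spleen or contrast in the gut, and no cutoff will separate them. With Fenestra LC it could also be tumour, since spontaneous pancreatic tumours in KPC mice accumulate it and can match liver in patches by 24 hours. Uptake in other tumours is uncertain, so compare the mass with a precontrast scan. If the liver is dimmer than in your wild types, check the injections and set each mouse's threshold midway between its liver and muscle values.

Either way, I'd apply a 3 by 3 by 3 median filter, threshold, fill small holes, and erode by two or three voxels. Keep the largest component, then dilate by the same amount within the original mask. Don't dilate until it stops changing, or the leak will grow back. Check that thin lobes survive, and look at the holes before filling them, as some could be metastases.

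Broad contacts will survive erosion, so for those use a seeded watershed or Grow from Seeds in 3D Slicer, marking liver, tumour, spleen and gut separately. Check against a few hand-drawn livers, then rerun both groups with the same method.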